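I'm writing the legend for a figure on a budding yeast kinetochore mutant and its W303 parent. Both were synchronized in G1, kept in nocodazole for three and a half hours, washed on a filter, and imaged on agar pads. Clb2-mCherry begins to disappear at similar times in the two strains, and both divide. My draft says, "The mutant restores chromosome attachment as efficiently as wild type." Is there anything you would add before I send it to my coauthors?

The long nocodazole block before your wash matters most. Afterwards, even wild-type cells often begin destroying Clb2 with the checkpoint still signalling, perhaps more often than not. Matching curves could therefore conceal different attachment defects.

For now, claim only similar APC/C activation times, with attachment unknown and slippage possibly dominant. To compare recovery, follow Mad2-GFP and Clb2 together from G1 in both strains. Measure each cell's peak Mad2 signal in deconvolved, Laplacian-of-Gaussian-filtered maximum projections. Anything exceeding 1.1 times the G1 maximum when Clb2 starts falling indicates slippage. Compare that fraction between strains.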